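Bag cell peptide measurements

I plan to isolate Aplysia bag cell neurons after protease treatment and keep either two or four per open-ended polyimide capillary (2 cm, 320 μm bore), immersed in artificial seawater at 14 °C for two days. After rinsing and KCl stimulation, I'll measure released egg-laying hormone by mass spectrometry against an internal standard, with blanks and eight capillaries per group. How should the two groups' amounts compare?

I start from each neuron contributing its own store of hormone, so amounts should add unless four cells fare worse than two. Could waste build up, or oxygen run short, midway along the tube? The capillary holds about 1.6 μL, while four neurons occupy roughly a nanolitre or less. No cell is more than 1 cm from an opening, so small solutes exchange over roughly half a day. Even with no exchange, a rough output of a picomole per cell per hour would give only about 0.1 mM waste in two days, whereas I would expect trouble from acid or lactate at millimolar levels. Diffusion can supply roughly 20 picomoles of oxygen per hour, comfortably above the likely demand of four cells at 14 °C.

I also wonder whether released peptides could excite neighbours and make output more than additive. Bag cells can do this, but KCl already depolarises every cell directly, so I expect little extra effect.

I therefore expect the four-neuron capillaries to release about twice as much egg-laying hormone as the two-neuron ones, after blank subtraction and normalisation to the internal standard. Release per neuron should be similar, with scatter from differences in cell size and hormone stores.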